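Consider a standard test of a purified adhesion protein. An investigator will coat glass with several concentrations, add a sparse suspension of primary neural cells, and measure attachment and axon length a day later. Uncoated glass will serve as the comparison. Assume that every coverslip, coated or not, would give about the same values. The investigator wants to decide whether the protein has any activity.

**Would equal values show that the protein is inactive?**

No. In sparse, serum-free embryonic chick sensory cultures, the adhesion protein ALCAM gives no longer axons than bare glass, and its coating dose barely affects non-neuronal attachment. On a nonstick background, however, it supports both axon growth and density-dependent attachment. If another protein behaves likewise, this test would miss it.

**What should the investigator check first?**

Laboratories reach differing results, so the check belongs in the investigator's own cultures. It needs bare glass, any underlayer alone, laminin as a positive control, and doses extending well below 1 µg/mL. A clear, dose-dependent difference from the underlayer justifies ordinary coating for that readout. Empty blanks with only laminin working call for checking the protein's binding and activity.

**What if the blanks still do as well at every dose?**

Confirm that the protein bound. Then try tethering it at several densities on glass blocked with polyethylene glycol, making sure that protein-free controls stay empty throughout culture. Decide about activity from that surface.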